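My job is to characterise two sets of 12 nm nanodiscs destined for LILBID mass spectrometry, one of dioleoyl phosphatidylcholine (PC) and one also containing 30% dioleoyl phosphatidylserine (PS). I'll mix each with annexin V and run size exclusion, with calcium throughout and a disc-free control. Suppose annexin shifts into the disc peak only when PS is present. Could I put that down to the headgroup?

Annexin aggregates might also elute early, but the disc-free control will expose those.

I am explaining binding by headgroup chemistry, which fails for lipids left on the scaffold after laser disruption. There, dioleoyl PC, PS and phosphatidylglycerol are retained about equally, and it takes smaller discs or short saturated phosphatidylglycerol to lower the count. The suggested reason requires a partner that mainly touches tails, leaving the headgroups little to contribute.

Annexin V, however, binds the membrane surface through calcium sites that engage anionic headgroups, and I'll be measuring that in solution on whole discs. These are textbook conditions for headgroup recognition. With chains and disc size matched, the ordinary reading holds. I'll run the columns as planned, compare the annexin in the disc fractions, and report such a shift as PS-dependent binding.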